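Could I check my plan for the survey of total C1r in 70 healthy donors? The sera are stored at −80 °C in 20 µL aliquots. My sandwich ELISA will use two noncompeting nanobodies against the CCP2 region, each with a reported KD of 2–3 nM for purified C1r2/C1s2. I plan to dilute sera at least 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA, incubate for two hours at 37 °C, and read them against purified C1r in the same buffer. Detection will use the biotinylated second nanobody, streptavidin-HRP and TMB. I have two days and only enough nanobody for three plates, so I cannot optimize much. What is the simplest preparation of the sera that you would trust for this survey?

Simple dilution works only if the nanobodies see serum C1r as they see the purified standard. In serum, most C1r sits in a calcium-dependent C1r2/C1s2 tetramer bound to C1q. The reported affinities concern the tetramer without C1q, so they show that C1s permits binding but leave open whether both CCP2 epitopes are accessible among the C1q stalks.

Dilution in PBS might dismantle the complex, but not dependably. Serum brings about 2.4 mM total calcium, leaving 2.4 mM/100 = 24 µM at 1:100, and neither Tween nor BSA is an effective means of removing it. Partial dissociation could therefore cause low readings that vary with donor and dilution, even with an excellent standard curve.

EDTA should remove this uncertainty by releasing C1r from C1q and C1s. It is unlikely to harm the epitopes, since the calcium sites lie in the CUB and EGF domains rather than CCP2. C1r remains a dimer, like the purified standard, and the EDTA is washed away before HRP is added.

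C1r could also activate at 37 °C and react with C1 inhibitor. The inhibitor attaches to the neighboring protease domain, so some obstruction is conceivable, but dilution slows that reaction. Heat or denaturants would pose a greater threat to folded epitopes, while storage at −80 °C is of little concern.

The preparation to use is a single thaw followed by dilution in the planned buffer supplemented with 10 mM EDTA at pH 7.4, with about 30 minutes at room temperature before loading. Treat the standard identically. As the one precaution, use part of the first plate for serial dilutions of a few sera, confirming parallelism with the standard and choosing the working dilution. Duplicates then need 70 × 2 = 140 of the remaining 2 × 96 = 192 wells.

This is likely to give a sound measure of total C1r, although masking by C1q remains an inferred risk for these particular nanobodies.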